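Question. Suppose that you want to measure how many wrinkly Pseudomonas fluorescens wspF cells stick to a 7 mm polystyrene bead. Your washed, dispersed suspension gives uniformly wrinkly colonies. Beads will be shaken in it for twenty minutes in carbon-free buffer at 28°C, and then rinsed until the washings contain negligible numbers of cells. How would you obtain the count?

Model answer. Loose cells carried over in liquid are the obvious concern, but the rinsing deals with them.

A strain with an expensive trait is being counted after a spell of shaking. Such populations can change, provided that cheaper variants have generations in which to pull ahead. After a shaken overnight and a day with beads in broth, 20–40% of wspF colonies may be smooth, probably because suppressors save the cost of matrix. Here, however, the suspension starts out wrinkly, and twenty minutes without carbon allows no appreciable multiplication. Rare smooth cells cannot outgrow the rest.

An ordinary viable count will therefore do. Vortex each bead in a known volume, disperse clumps, and plate serial dilutions. Multiply colonies by the dilution factor and by recovery volume over plated volume, and report the result as wrinkly colony-forming units per bead.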